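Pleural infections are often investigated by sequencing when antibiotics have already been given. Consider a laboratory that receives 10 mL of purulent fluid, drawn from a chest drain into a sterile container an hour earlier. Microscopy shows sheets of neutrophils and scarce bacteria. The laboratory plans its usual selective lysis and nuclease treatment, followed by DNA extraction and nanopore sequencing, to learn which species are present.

This plan suits the specimen. Host depletion is best omitted when culture has already made microbial DNA the majority, as in a positive blood bottle. There it improves yield only about 1.6-fold and may introduce impurities that stop sequencing. Fluid drawn an hour ago has had no such enrichment, and each neutrophil carries roughly a thousand times as much DNA as a bacterium.

For a host fraction h, complete depletion increases microbial output by 1/(1−h) at equal throughput. If 98% of bases are human, the potential improvement is fiftyfold. Filtering reads afterwards cannot recover that lost capacity.

The laboratory should therefore proceed normally. After setting aside a portion for culture, it lyses the human cells, digests the released DNA, inactivates the nuclease and extracts the intact bacteria. It then checks concentration and purity, selects a library kit suited to the yield, and sequences alongside an extraction blank. Remaining human reads are removed before classification. The report should note that bacteria damaged by antibiotics may be underrepresented, because their exposed DNA is also digested.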